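Can a measurement change while the thing it stands for stays put?

Food scientists judge a protein network by compressing a gel. Thick suspensions trap air, however, and heating enlarges the bubbles. The resulting voids probably soften the gel, so a sound network can be reported as weak.

Evolutionary biologists judge repeatability by the fraction of mutated genes that populations share. Brief, unshared mutations add to the total without adding to the overlap, so populations with many of them appear less alike.

In each case, an incidental difference enters the result and is given the wrong name.

Exercise

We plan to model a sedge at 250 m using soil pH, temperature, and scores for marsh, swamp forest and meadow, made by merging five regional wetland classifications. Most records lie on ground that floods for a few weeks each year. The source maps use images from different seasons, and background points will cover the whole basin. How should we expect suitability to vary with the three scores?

Solution

These scores also have a second input, so places unusual in that input should stand apart regardless of their vegetation. Cover corresponds to network strength or repeatability, and disputed labels to voids or brief mutations. Maps from different seasons may label briefly flooded ground differently, leaving no class with a high score. We should suspect falling responses, at least at high scores, for all three classes. A true meadow plant might then be described as avoiding meadow.

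Merged scores record agreement as well as cover, so such declines may trace uncertain classification. To check this product, map each pixel's largest class value, excluding open water but retaining unmodelled land classes. Set it beside suitability and compare presences with background. If suitable ground has low maxima, infer neither avoidance nor a liking for wetland margins until field plots distinguish real mosaics from labelling problems.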